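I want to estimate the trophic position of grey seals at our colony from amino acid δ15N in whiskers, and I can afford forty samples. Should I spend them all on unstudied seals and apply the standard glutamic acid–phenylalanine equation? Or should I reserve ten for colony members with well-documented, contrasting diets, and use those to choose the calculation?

Some amino acids, including glutamic acid and proline, gain much more nitrogen-15 per feeding step than phenylalanine does. Converting that gap to trophic position (TP) works only if the assumed step size suits your animal, so take the second option.

In Norwegian killer whale skin, the standard equation falls about two levels short, while a proline equation gives plausible values. For seal whiskers, that shortfall is a risk to check. The proline equation needs checking too, since labs disagree and it can misrank species and diet groups.

Set each reference group's expected TP at one plus its diet-weighted prey TP. Compare those targets with both 1 + (Pro − Phe − 3.1)/4.5 and 1 + (Glu − Phe − 3.4)/7.6. Propagate the proline constants' errors, ±1.7‰ and ±2.2‰ respectively, expecting about 1.5 levels near TP 4. For subtle differences that TP misses, try clustering multi-amino-acid profiles, checked against known diets, rather than trusting threonine.

For this colony's whiskers, reject any equation that misranks the groups, treat one matching only order as a relative index, and adopt one matching both level and order.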